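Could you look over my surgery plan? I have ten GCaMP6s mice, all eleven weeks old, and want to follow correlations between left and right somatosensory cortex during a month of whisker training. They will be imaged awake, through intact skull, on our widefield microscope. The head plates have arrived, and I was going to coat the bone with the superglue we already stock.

Keep the superglue for the plates, and make the windows from Norland Optical Adhesive 61 (NOA61) under glass. Superglue sets by itself, often locking in bubbles and drying marks, and each blind patch also costs you its partner in the opposite hemisphere. NOA61 stays liquid until you apply ultraviolet light, so you can fix defects first.

Attach the plate to clean, dry bone and wait ten minutes. Place a small central drop of NOA61, clear its bubbles, lower a 10 mm coverslip, and fill from the edges. Now remove every remaining bubble under magnification, which is the step that matters most. Shield the eyes and cure until solid, trying two to five minutes at 310–330 nm on a spare drop beforehand. Cap the glass before cementing.

Skip pretreatment, since EDTA offers no measurable gain in vessel visibility and urea/detergent clearing usually deteriorates within weeks.

Results differ between labs, so image your first windows on surgery day and weekly, tracking the fraction obscured. Exclude those pixels and their mirror partners from your correlations.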